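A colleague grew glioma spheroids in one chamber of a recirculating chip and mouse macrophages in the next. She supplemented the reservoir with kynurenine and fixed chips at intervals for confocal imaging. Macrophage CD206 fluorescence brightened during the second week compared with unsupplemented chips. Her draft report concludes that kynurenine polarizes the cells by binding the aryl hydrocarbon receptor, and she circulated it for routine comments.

The images cannot establish that mechanism. Recirculation lets macrophage-made quinolinate accumulate, making it the likelier signal, possibly acting via NMDA receptors, Foxo1 and PPARγ. She should perfuse chips with vehicle, kynurenine or matched quinolinate, repeating each condition with the kynurenine 3-monooxygenase blocker UPF648. Mass spectrometry of reservoir samples must show that the blocker reduces quinolinate output. Losing the kynurenine response while supplied quinolinate still brightens CD206 would identify conversion as necessary. Persistence under an effective block would instead favor kynurenine itself or a different metabolite.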